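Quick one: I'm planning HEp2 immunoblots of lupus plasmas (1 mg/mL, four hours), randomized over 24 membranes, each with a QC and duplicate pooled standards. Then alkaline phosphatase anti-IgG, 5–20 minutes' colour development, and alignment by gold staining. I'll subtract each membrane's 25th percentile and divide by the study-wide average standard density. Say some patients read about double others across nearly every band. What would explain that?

Let's write each band as background plus bound antibody times a membrane gain, where the gain covers transfer, conjugate activity and development. Subtracting the membrane's 25th percentile removes an offset. Dividing by the study-wide standard average then divides every membrane by the same number, so the gain survives untouched.

How much could it vary? We develop for 5 to 20 minutes, a fourfold range, and alkaline phosphatase deposits colour roughly in proportion to time until bands get dense. Substrate is normally in large excess, so it won't run out and level things. If we give a band 50 units above background at 8 minutes, it reads roughly 100 at 16, and so do its neighbours proportionally. Stopping by eye may offset some variation, but it also makes the gain depend on which strong sera share the membrane. Randomization protects group averages, not individual readings, and gold alignment fixes only band position.

We should set that beside real differences in IgG. If 1 mg/mL means total plasma protein, we're diluting roughly seventyfold, giving about 0.15 mg/mL IgG at a normal plasma level and 0.3 in a hypergammaglobulinemic lupus patient. That could also double weak, unsaturated bands, as could broad polyreactivity. If we've matched IgG itself, the concentration explanation drops out. Specific autoantibodies would raise selected bands instead.

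So with this calculation, our first suspect for near-uniform doubling is the membrane, and we can't yet call those patients more autoreactive. We should check whether they cluster on membranes whose standards and QC also read high. Then we divide each background-subtracted lane by its own membrane's standard mean, using unsaturated bands, and confirm that the QC agrees across all 24. Any doubling that survives, or appears between patients on one membrane, belongs to the samples, and we'd check total IgG before calling it broader autoreactivity.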